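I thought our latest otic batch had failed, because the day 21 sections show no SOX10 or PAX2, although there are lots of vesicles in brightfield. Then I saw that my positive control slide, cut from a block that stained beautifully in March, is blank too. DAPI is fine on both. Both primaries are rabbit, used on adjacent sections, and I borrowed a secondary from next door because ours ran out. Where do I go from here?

Suspect the borrowed secondary first. It's shared by both stains and your control is blank too, so the batch may well be fine. Keep it growing.

Check that the tube says anti-rabbit (rather than raised in rabbit) and that its fluorophore matches your filters. Then restain the control and a spare day 21 slide with a proven anti-rabbit, at about 1:500 for an hour. If sections are scarce, soak off the coverslips in PBS and add it to the blank slides, as the primaries should still be bound.

If the control stays blank, repeat on freshly cut sections with new primary aliquots, fresh Triton buffer and whatever retrieval you used in March. Only judge the batch once the control works, when otic vesicles should show nuclear PAX2 and SOX10.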